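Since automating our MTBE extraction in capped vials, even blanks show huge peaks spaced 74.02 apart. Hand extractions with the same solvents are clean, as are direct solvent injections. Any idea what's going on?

That's almost certainly silicone from the vial septa. A spacing of 74.02 is the repeat unit of polydimethylsiloxane, and most autosampler septa are silicone behind a thin PTFE face. Repeated piercing cracks that face, so MTBE reaches the silicone during mixing and extracts it, and drying down concentrates it. Your hand extractions presumably never involve a punctured septum.

The quickest check is to shake MTBE in three vials, off the robot, for your usual time: one with an intact septum, one pierced several times, and one with a foil-lined or solid PTFE-lined cap. Dry and reconstitute as usual. A much larger series in the pierced vial confirms it. If both septum vials are dirty, the intact caps are leaching too. If all three are clean, have the robot dispense into an open vial, and check its reservoir and wash vial septa, tubing and seals.

Assuming it's the caps, here's what I'd do:

- Switch to plain PTFE discs with no backing, on both extraction and collection vials. If the robot moves vials magnetically, keep magnetic caps.
- Fit a conical side-port needle (point style 5). Blunt needles can core the discs, leaving debris or clogging the syringe.
- PTFE doesn't reseal, so add internal standards first, keep waiting vials at about 4 °C and process them promptly. Weigh a pierced vial before mixing and after your longest wait to check for losses, and recap for storage.
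- If the discs leak, lower the fill or shaking speed. Failing that, let the robot dispense into open vials, cap them promptly with solid PTFE-lined caps for mixing, and uncap for collection.

Avoid pre-slit silicone, which is already exposed. Rubber-backed PTFE is only a partial fix, since it can still release siloxanes and brings its own extractables. Don't premix MTBE, methanol and water to save punctures, as they can separate in the reservoir.

Before rerunning, replace the wash solvents, rinse the syringe and flush the column with your strong solvent until injection blanks are clean. Then run a full process blank, including every puncture and vortex step. Subtracting blanks won't undo ion suppression, so check internal standard responses in the affected samples and re-extract any where important lipids coelute with the siloxanes.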